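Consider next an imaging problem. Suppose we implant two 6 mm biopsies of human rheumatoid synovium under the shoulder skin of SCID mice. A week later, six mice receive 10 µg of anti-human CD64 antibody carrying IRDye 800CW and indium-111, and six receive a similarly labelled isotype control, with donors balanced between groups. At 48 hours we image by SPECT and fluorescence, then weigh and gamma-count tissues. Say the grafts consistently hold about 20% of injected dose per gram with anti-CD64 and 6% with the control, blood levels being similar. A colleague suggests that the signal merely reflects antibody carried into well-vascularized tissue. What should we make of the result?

Antibody imaging of this kind was developed largely on tumour xenografts. It relies on the tissue having a blood supply, and on an irrelevant antibody entering and leaving much as the specific one does, apart from antigen binding. Inflamed synovium has leaky vessels, and a week-old graft is still establishing its circulation, so passive accumulation is a reasonable concern.

However, blood content and leakage affect both antibodies. They are similar in size and labelling, donors are balanced, and blood levels match. The control's 6% per gram therefore already measures that background. For delivery alone to give 20%, the anti-CD64 grafts would need roughly three times the blood content or passive retention of the controls. Individual biopsies may vary, but there is no reason for such a difference to follow antibody assignment consistently.

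The method also assumes that the control binds nothing, and here synovium differs from many tumours. It is rich in Fc receptors, including CD64 itself, and SCID mice have very little immunoglobulin to compete for them. Depending on its species and subclass, the control may therefore be captured through its Fc region. Yet both antibodies share that region, and such capture would raise the control value, tending to understate CD64-dependent uptake. It would not create the gap.

The result should be read as specific targeting of human CD64 in the grafts. Uptake is about 3.3 times the control, and roughly 14 percentage points of the 20, or 70%, is attributable to antigen recognition. The colleague's mechanism can account for some or all of the remaining 6, but not the excess. Because indium is retained after internalisation, the figure reflects accumulated uptake over 48 hours and is not a direct receptor count. Blocking with unlabelled antibody or matching the signal to CD64 staining would add confirmation, but the comparison already answers the objection.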